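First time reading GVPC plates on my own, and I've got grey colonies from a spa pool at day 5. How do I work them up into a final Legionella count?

You need to count each suspect colony type, show that it requires cysteine, and then convert the confirmed count to CFU per litre. This follows ISO 11731, so check the details against your SOP.

Today, examine the plates under the stereo microscope with low side lighting. Look for round, smooth-edged, grey-white colonies with a ground-glass texture. Check under long-wave UV too, since some species fluoresce and should be counted as a separate type. Mark and count the suspects on each plate. Anything already obvious by day 2 is unlikely to be Legionella.

Working in the safety cabinet, pick at least three colonies if there is one type, or at least one of each if there are several. Streak each lightly onto cysteine-free agar first and then BCYE, avoiding any carryover of agar. Incubate at 36°C for two to five days alongside a positive control. Growth on BCYE alone confirms Legionella. Test that growth with latex for serogroup 1, serogroups 2 to 14 and other species. A cysteine-dependent, latex-negative isolate still counts as Legionella spp.

Reincubate the original plates, bagged, until day 10, checking around day 7 and confirming any new types. Spa pools often carry Pseudomonas, so pick today before it can spread.

For each type, multiply the count by the fraction that confirmed, add the types together, and divide by the litres of original sample that the plate represents. For example, if you concentrated 1 litre into 10 mL and plated 0.1 mL, the plate represents 0.01 litre. Twelve colonies with all three picks confirmed then gives 1,200 CFU per litre. Use whichever of the untreated, heat or acid portions gives the highest result after allowing for dilution, rather than adding or averaging them.

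Report the count, identification and any overgrowth, and keep the isolates. Tell your supervisor today if the colonies look convincing, because a spa pool may need closing before the final result.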